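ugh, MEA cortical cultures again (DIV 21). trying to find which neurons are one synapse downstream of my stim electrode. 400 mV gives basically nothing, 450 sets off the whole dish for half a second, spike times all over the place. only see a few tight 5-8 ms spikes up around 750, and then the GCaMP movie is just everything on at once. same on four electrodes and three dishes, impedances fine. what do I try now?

I'd damp the network so you can stimulate harder without setting off a burst. At DIV 21, recurrent excitation is probably igniting the dish before you get reliable direct responses.

Start with 50 µM D-APV and raise magnesium and calcium to about 3 to 4 mM each in recording solution. Give it ten minutes, then sweep 400 to 800 mV with single biphasic pulses, 10 to 20 seconds apart. If it still bursts, titrate in NBQX from about 0.1 µM, keeping it low because you need some AMPA transmission. Once responses are sparse, collect 30 to 50 trials and average the first frames after the stimulus.

Those tight 5 to 8 ms spikes could well be direct or antidromic activation, so finish with 10 to 20 µM NBQX plus APV. Anything that survives is directly stimulated. Your candidates are the cells that disappear, return on washout, and have short, consistent latencies. Direct spikes also tend to jitter by less than about 0.2 ms, which you can check in your existing 750 mV data today.

GCaMP is too slow to count synapses, so confirm a few candidates with nearby electrodes or patching. If there's still no usable window, try cultures around DIV 10 to 14, or patch candidates and look for fixed-latency EPSCs, which arrive before the burst.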